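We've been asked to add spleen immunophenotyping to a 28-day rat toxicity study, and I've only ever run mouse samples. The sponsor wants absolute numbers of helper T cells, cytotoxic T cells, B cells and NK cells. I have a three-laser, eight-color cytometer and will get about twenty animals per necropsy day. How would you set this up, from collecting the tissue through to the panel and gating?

I'd use a single seven-color tube with counting beads, reporting cells per spleen and per gram. Weigh the whole spleen, agree the histopathology share, then weigh a consistent 150 to 200 mg piece into cold RPMI with 2% serum. Dissociate through a 70 µm strainer and make up to exactly 10 mL. With twenty animals, use two people and batches balanced across dose groups.

Stain 50 µL, roughly half a million to a million cells. A workable panel is CD45 (OX-1) V500 or BV510, CD3 (1F4) FITC, CD4 (OX-35) PE-Cy7, CD8a (OX-8) PerCP, CD45RA (OX-33) PE, CD161a (10/78) APC and a violet-excited viability dye in the 450 nm channel. CD45RA replaces your mouse B cell marker. Block with anti-rat CD32, stain with titrated antibodies for 20 to 30 minutes at 4°C, lyse with ammonium chloride, add DAPI and beads, and acquire without washing so that cell losses don't bias the counts. Aim for 30,000 lymphocytes and at least 1,000 beads.

Gate on time, singlets, live CD45-positive cells and lymphocyte scatter, counting beads separately. Split CD3-positive cells into CD4 and CD8 subsets, then take B cells as CD3-negative CD45RA-positive and NK cells as CD3-negative CD161a-bright. CD3 matters because rat monocytes and most rat marginal zone B cells express CD4, and many NK cells express CD8. Keep those CD4-positive B cells in your B cell count. Monocytes can also be CD161-dim.

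Calculate each subset's concentration in the original suspension from the beads, multiply by 10 mL, and scale by whole spleen weight over piece weight. If you need to acquire the next day, count the fresh suspension on an analyzer instead, use a fixable viability dye, wash and fix, and multiply the leukocyte count by each subset's fraction of CD45-positive cells.

Before the study, rehearse on spare rats of the same strain to establish compensation, fluorescence-minus-one controls, precision and holding time, and confirm whether GLP validation is required. T, B and NK cells should together account for about 90% or more of the lymphocyte gate, a handy check on every animal.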